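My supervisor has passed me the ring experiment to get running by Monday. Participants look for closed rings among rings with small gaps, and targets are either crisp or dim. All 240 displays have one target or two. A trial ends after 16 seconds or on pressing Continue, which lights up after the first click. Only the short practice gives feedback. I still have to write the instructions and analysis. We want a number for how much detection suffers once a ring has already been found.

My first impulse is to describe the displays accurately as having one or two targets. But that makes the first ring compulsory and the second optional. Someone facing a lone dim ring will stick with it, while someone who has just clicked a crisp ring can leave. I would raise my baseline, barely touch performance on pairs, and mistake the wider gap for a larger deficit. It might be two or three times larger, though the evidence on size is thin. I cannot count on practice or a long session to erase the influence of wording.

So the important job is to keep zero believable. I will write, "Look for closed rings. A screen can have two, one or none. Click those you see, then choose Continue." The button has to work from the start, because waiting for a click makes the same promise silently. I will check the consent form for guarantees as well, and add some target-free screens so that I am not misleading anyone.

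For the stimuli, each two-target layout gets two siblings, made by opening a gap in one target or the other. Siblings go into different blocks.

The script will compute subsequent search misses per person as c × d − b. Here c and d are the hit rates for crisp and dim rings alone, and b is the rate of getting both on two-target screens. Independent detection predicts zero.

Before Monday I will pilot it and ask whether anyone actually gives up without a find. Counting timeouts as 16 seconds, single-target misses should last roughly as long as hits. Misses bunched at the deadline, together with stray clicks, would send me back to the text and button.

The write-up gets the full instructions and c, d and b individually. If our number differs from another laboratory's, I will see which term differs before claiming anything about second targets. Ours will still be an estimate under this particular wording.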